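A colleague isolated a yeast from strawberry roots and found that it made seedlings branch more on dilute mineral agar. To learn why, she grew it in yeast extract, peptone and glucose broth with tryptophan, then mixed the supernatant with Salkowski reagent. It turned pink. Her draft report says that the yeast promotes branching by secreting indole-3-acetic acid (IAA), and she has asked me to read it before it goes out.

The conclusion needs more support, chiefly because the roots and the colour reaction were observed in different media. Even established Trichoderma producers can yield no detectable IAA in dilute plant medium with plenty of tryptophan, while still promoting branching on it. Whether this yeast behaves similarly needs testing. The pink colour is also ambiguous, since other indoles react.

I recommend the following work.

1. Culture the yeast side by side in her broth and in the seedling medium without agar. After 48 hours, split each cell pellet into fresh medium of the same kind, with or without 10 mM tryptophan, for 48 hours more. Carry sterile blanks throughout, and spike some medium with IAA to check recovery.
2. Bring 30 mL of each filtrate to pH 3. Extract in the dark with 15 mL of ethyl acetate, dry the organic layer and redissolve it in 50 µL.
3. Separate 5 µL on a silica plate alongside indole standards, using hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Spray with van Urk and Salkowski reagents (1:3) and heat for seven minutes at 90°C.
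4. Record probable IAA only where a spot has the standard's position and colour and intensifies with tryptophan. Other metabolites can travel the same distance.
5. Treat Arabidopsis DR5::GUS auxin reporter seedlings with each extract for 24 hours. Compare leaf and root staining against solvent and IAA controls, since a convincing spot may be inactive. Live cultures are no substitute, as they may suppress the root-tip signal.

If only the broth extract passes, she should write that the yeast can make auxin, but that production under her seedling conditions is unsupported. She cannot exclude IAA, because roots might induce it and traces would need mass spectrometry. Divided plates with a carbon dioxide control would then test volatiles, and pots would show whether any benefit holds in soil.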